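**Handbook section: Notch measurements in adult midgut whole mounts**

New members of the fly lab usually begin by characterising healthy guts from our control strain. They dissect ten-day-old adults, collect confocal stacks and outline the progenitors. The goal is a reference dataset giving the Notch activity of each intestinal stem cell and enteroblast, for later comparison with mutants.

1. Start with E(spl)mβ-lacZ flies, because they reveal low stem cell activity as well as high enteroblast activity. The customary Su(H)GBE-lacZ shows only the latter.
2. Distinguish the progenitors by Delta, which marks stem cells, because both types make β-galactosidase.
3. Record each cell's mean minus the median of comparable reporter-free cells, since background matters greatly for faint staining.
4. Retain dim cells, because a cutoff suited to enteroblasts discards real signal.
5. Confirm that adult-restricted Notch RNAi extinguishes stem cell staining, since exceeding background does not by itself prove Notch dependence.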